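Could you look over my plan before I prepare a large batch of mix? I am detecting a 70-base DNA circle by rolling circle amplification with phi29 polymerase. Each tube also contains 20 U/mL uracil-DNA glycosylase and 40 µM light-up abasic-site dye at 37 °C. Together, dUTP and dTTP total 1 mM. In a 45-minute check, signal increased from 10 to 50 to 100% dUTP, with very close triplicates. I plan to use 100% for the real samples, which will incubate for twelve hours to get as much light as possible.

Compare dUTP fractions at twelve hours, including some below 2%, before you make that batch. In this reaction, high fractions lead for roughly 100 minutes, while very low ones tend to finish brighter. Your check ended inside the early period, and close triplicates cannot tell you whether the curves will cross. My provisional choice would be 1%.

First, set up the series. With f = dUTP/(dUTP + dTTP), test 0, 0.5, 1, 2, 10 and 100%. For your pool, that means 0, 5, 10, 20, 100 and 1,000 µM dUTP, with dTTP making up the balance to 1 mM. Use 1 mM of each other nucleotide, and keep the circle, enzymes and dye identical across tubes.

Second, work out how far the dye will stretch. Potential sites are approximately f multiplied by the amount of that pool consumed. If the whole 1 mM is used, 40 µM dye is matched at f = 4%, and further uracil cannot add labels. This is only bookkeeping, so it will not locate the optimum.

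Third, collect readings at 37 °C for the entire twelve hours in sealed tubes. Subtract the dUTP-free trace and rank the last readings. Check whether the uracil-rich traces flatten while the sparse ones are still gaining.

Fourth, refine the choice. Should 0.5% come first, add 0.1 and 0.25%. Then replicate the winner alongside the fractions on either side, retaining 100% to see how much you gain. Prepare the batch after that confirmation.

The reason for the reversal is unsettled. Clustered labels probably quench each other and weaken the duplex in which they shine best, and dye depletion or poorer synthesis may also matter. It is not known how widely the 1% and 100-minute figures transfer, so titrate afresh with any new circle, enzyme, dye or nucleotide concentration.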